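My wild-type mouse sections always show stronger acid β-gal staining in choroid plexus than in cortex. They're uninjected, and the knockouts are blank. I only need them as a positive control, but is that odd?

No, that's what you'd expect. Choroid plexus epithelium is very active in endocytosis and rich in lysosomes, so it stains strongly for many lysosomal enzymes, including acid β-gal. Its cells are also tightly packed, whereas cortical cell bodies are spread through paler neuropil. Your blank knockouts show that the signal comes from the enzyme you mean to detect, so you have a good positive control.

A few habits will help you get the most from it:

- Judge each run by the cortex or whichever region you score. The plexus can still turn blue when overfixation or a drifting pH has wiped out weaker neuronal staining.
- Choose the incubation time for that region too, and let the plexus saturate. If cortex is too faint to be useful, stain overnight at 37°C, check that the buffer is around pH 4 to 4.5, and keep postfixation to a few hours.
- Use a coronal section through the dorsal hippocampus, which gives you plexus, cortex and pyramidal neurons together. Put a knockout section on the same slide so that both see identical conditions.

As long as the cortex is visibly above the knockout, carry on with your current protocol.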